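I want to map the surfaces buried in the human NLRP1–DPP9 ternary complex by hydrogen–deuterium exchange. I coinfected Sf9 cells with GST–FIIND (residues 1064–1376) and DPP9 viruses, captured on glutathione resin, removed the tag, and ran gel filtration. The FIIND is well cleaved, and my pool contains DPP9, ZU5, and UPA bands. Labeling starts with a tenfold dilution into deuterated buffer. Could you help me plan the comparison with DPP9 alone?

Your only source of UPA is the FIIND itself. The ternary complex needs a complete FIIND plus a second, free UPA, and autocleaved FIIND stays too tightly assembled to supply enough. Your pool is probably binary complex, which gives the same bands. Its occupancy is F/(Kd + F), where F is free FIIND and Kd is about 2–4 µM. If dilution leaves F at 0.5 µM, roughly 85% of sites will be empty, so you would mostly compare DPP9 with itself.

1. Add a third virus encoding SUMO fused directly to UPA at residue 1213. Cellular SUMO proteases will expose the N-terminus that enters DPP9's active site.
2. Purify as before, preferably with the monomeric M1184V FIIND, and discard void and oligomer fractions.
3. Run SEC–MALS at 0.5–1 mg/ml, fitting each part of the double peak separately. Look for a leading species of 250–265 kDa.
4. Run your current pool too, since results are mixed across labs. Expect bare dimer at 190–200 kDa.
5. Label the verified material and DPP9 alone at matched times and concentrations. Allow for partial protection, because probably only one protomer is loaded and dilution may alter occupancy.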